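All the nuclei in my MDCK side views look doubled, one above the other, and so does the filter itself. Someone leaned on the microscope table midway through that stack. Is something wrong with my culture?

Your culture is almost certainly fine. The filter can't have grown a second copy of itself, so its doubling shows that this is an imaging artefact. Leaning on the table most likely shifted the sample relative to the objective, and the microscope then passed through the same depth twice. Real multilayering would give you piled-up nuclei above a single filter.

You can confirm this by stepping through the original slices. Look for a sudden jump in focus or sideways position, followed by the same pattern of nuclei appearing again.

Retake the stack with the insert or slide firmly seated, the table floating if it is an air table, and nobody touching it. Don't use the affected stack for cell heights, nuclear counts or intensities, as cutting out the repeated slices leaves the spacing uncertain. If the doubling returns in an undisturbed stack, check for a loose holder, a membrane moving under the coverslip, or the objective pressing on the sample. Otherwise, carry on with the cells as planned.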